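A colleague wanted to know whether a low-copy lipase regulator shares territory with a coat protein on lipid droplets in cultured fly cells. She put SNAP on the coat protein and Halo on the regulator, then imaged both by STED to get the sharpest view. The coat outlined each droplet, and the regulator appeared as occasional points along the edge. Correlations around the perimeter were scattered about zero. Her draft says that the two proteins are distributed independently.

These images place the regulator at the droplet surface, but they cannot establish independence. Incomplete labelling and low photon counts make a scarce protein's STED profile mostly a record of which molecules happened to be detected.

Observed r is approximately true r × √(q1 × q2), where each q is the real fraction of a channel's profile variance. If those fractions were 0.9 and 0.1, only about a third of the true correlation would survive. Adding droplets would not restore it.

She should move Halo, usually the denser label, to the coat protein and image it by STED with silicon rhodamine. The regulator should become a GFP fusion, recorded confocally before the STED scan. After checking registration, she can trace each droplet in STED, correlate both intensities along that path, and compare with circularly shifted profiles. Regulator brightness should accompany each coefficient.

The advantage of GFP is an observation about signal quality that she should confirm on her faintest cells. Near-zero values from dim droplets, or those below about 250 nm, will remain inconclusive.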